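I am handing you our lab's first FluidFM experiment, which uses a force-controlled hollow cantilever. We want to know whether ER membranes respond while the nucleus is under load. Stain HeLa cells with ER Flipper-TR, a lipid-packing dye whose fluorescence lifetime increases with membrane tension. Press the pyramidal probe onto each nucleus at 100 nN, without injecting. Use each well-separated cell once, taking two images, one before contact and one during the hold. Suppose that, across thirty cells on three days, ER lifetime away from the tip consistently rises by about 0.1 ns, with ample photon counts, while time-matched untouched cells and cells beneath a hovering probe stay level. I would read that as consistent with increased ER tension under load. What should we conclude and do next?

The dye first settles into ER membranes, where its lifetime reflects lipid composition as well as tension. Cells will differ at baseline, but each is compared with itself. A shift of 0.1 ns is small, yet with ample photons and agreement across thirty cells and three days, I cannot reasonably call it noise.

The first image exposes the dye to light, and time passes before the second. Photodamage, dye redistribution or temperature drift could move the lifetime, but they should also move it in the untouched cells, which stay level. Then the cantilever arrives, bringing possible reflections, background light and leakage from its channel. The hovering probe brings those too and changes nothing. Contact could add a local optical artefact, but I am measuring away from the tip.

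Now the pyramid presses down at 100 nN. The nucleus deforms, and because its outer membrane is continuous with the ER, there is a plausible route for tension to spread. Deformation could also shift different membranes into focus, though that should matter most near the indentation. Each cell is isolated and used once, so it carries no history of earlier presses.

Does the tip stay outside the cell, though? From general knowledge of these probes, sharp pyramids can pierce membranes at forces in this range, whether or not anything is injected. Neither control involves contact, so I cannot exclude that. But a tip that has entered still loads the nucleus, and membranes often seal around such tips. Calcium entry might contribute to a change in packing, which would matter if I claimed that force passes directly from nucleus to ER in an intact cell. The proposed reading claims only that the ER responds during loading, in the direction expected for higher tension, and it holds either way.

I am fairly confident that the shift is real and caused by the press, and less certain of its mechanism. I will report it as an ER lifetime increase consistent with increased tension under nuclear load, keep the result in nanoseconds, and continue with this protocol.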